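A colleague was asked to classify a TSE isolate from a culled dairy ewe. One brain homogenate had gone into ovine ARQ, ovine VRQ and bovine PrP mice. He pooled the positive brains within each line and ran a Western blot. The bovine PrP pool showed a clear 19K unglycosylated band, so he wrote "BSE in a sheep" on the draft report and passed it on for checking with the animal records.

This quick verdict could turn ordinary scrapie into a BSE alarm. Bovine PrP mice frequently produce 19K from scrapie, probably by selecting a minor CH1641-like component. A 21K pool would not have cleared the ewe either, since BSE gives 21K in some recipients.

He should reblot the brains individually beside each line's own BSE and scrapie references. Another line is no substitute, even with identical PrP.

Above all, he should compare efficiencies, calculated per line as fraction positive times survival score, dropping negatives lost before day 100. Mean survival of positives scores 1.00 below 200 days, then 0.83, 0.67, 0.50 and 0.33 for successive 100-day intervals, and 0.17 from day 600.

A BSE-like call needs VRQ efficiency below both other lines, backed by mainly diglycosylated PrP in the bovine mice. Exclusion needs both profile and blots to favour scrapie. Disagreement or uniformly weak transmission is inconclusive.

These criteria come from limited goat data, are sensitive to low titre and are untested on mixtures. He should check them against sheep-derived references.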